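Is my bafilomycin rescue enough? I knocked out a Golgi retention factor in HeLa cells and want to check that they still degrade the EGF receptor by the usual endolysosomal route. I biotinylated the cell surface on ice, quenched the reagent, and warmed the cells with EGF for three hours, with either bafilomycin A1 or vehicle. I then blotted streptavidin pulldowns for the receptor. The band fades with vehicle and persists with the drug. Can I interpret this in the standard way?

Best answer: Yes. Your result supports acidification-dependent endolysosomal degradation.

Bafilomycin becomes misleading when you follow a protein that has yet to leave the Golgi, such as a resident enzyme that has lost its retention partner. Long treatment apparently blocks exit, so the rescued protein can collect in the Golgi even though it would normally reach lysosomes. In that case, you would isolate lysosomes without bafilomycin and blot for the protein and its fragments, comparing untreated cells with cells given E64d, leupeptin and pepstatin A.

Your receptor, however, was labeled at the surface before the drug went on. Every molecule you are following had already left the Golgi, so a block there cannot explain its survival.

Go ahead with the ordinary analysis. Load pulldowns from equal amounts of lysate, divide each three-hour band by its time-zero band, and compare drug with vehicle in parental and knockout cells across independent repeats. Keep the word "endolysosomal" in your conclusion, since the blot cannot separate slower passage through endosomes from slower digestion. Your question does not require a lysosome isolation.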